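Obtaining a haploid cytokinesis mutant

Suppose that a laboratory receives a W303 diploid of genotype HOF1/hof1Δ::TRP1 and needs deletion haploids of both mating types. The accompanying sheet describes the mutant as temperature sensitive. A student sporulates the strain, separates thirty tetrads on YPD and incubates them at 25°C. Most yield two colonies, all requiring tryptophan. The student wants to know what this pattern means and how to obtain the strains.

Such patterns arise because meiosis gives two spores the deletion and two the intact gene, while only spores able to grow under the chosen conditions become colonies. The missing pair therefore shows lethality under those conditions, which is a weaker claim than that the gene is essential.

Those conditions include the medium. Although YPD is commonly assumed to be the gentlest choice, W303 hof1Δ spores die on it at 25°C, and further cooling saves only a portion. On synthetic glucose medium, most form colonies at 25°C, though they fail at 30°C. The procedure follows from this difference.

1. Prepare nonselective synthetic complete agar. Each litre contains 6.7 g yeast nitrogen base with ammonium sulfate, 20 g glucose, 20 g agar and complete supplements, including the adenine, uracil, histidine, leucine and tryptophan that W303 requires.
2. Digest the asci in the normal way and place the spores directly on this agar.
3. Hold the plates at or slightly below 25°C until small colonies appear beside their larger sisters. Four to seven days is a useful first estimate.
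4. Score markers, patch, mate and grow stocks on synthetic medium at the same temperature. Even established mutants grow extremely slowly on YPD.
5. Calculate recovery as mutant colonies divided by wild-type colonies, expecting a value near one. If it is much lower, distribute one batch of tetrads across both media at 25°C and a cooler temperature, and adopt the combination with the best ratio.
6. Promptly freeze several independent segregants of typical small size. Exceptionally robust ones may have adapted or gained suppressors.

Conditions that permit growth may also conceal defects, so compare media before declaring a phenotype normal. The medium effect is unexplained, and some other backgrounds tolerate this deletion better. For other mutants, synthetic medium is an option to test by the comparison in step 5.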